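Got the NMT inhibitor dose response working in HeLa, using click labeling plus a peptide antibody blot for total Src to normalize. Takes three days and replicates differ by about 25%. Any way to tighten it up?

My best bet is variation in sample handling, especially if you precipitate and pull down after the click. Click on a fluorescent azide or alkyne, scan the gel directly, and normalize to total protein in the same lane. That should also save a day. For a Src-specific readout, immunoprecipitate Src and read click signal and total Src in two colors on one membrane.

Check the antibody's epitope too. One raised against an unmodified N-terminal peptide may barely detect myristoylated Src, so your "total" would rise with dose and exaggerate inhibition. Inhibition can also change Src abundance, so compare with an SH3 domain antibody across the doses, and switch to it if they diverge.

Split one lysate into three reactions to locate the scatter. If they disagree, match protein at 1 mg/mL and use a click master mix with fresh reductant. If they agree, standardize confluence, serum lot and labeling time.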